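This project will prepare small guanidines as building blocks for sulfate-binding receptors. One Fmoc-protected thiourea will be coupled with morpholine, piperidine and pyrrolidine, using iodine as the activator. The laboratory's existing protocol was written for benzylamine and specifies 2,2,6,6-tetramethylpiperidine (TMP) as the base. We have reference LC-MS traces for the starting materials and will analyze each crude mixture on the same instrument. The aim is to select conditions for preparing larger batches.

**Conditions.** We will substitute a large excess of N-ethylmorpholine (NEM) for TMP, because all three partners are secondary amines. Against such partners, even hindered TMP can capture the carbodiimide intermediate and supply the main impurities. Lowering its loading would not eliminate that route. NEM, a mild tertiary amine, gives no stable adduct, and an excess favors coupling without stripping Fmoc.

Each vial will receive amine (0.11 mmol) in dry dichloromethane (2–4 mL), iodine (0.12 mmol), NEM and, last, thiourea (0.10 mmol). We will try 5, 10 and 20 equivalents of NEM at room temperature, sampling at 15, 30 and 60 minutes.

**Assignments.** Thiourea consumption alone will not count as success. We will search for these neutral masses:

- Product equals thiourea + amine − 33.99 Da.
- Urea from water equals thiourea − 15.98 Da.
- Deprotected species are 222.07 Da lighter.

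**Decision.** We will adopt the loading at which yield plateaus. Support for this base comes from morpholino nucleosides, so each new amine needs its own pilot before scale-up.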